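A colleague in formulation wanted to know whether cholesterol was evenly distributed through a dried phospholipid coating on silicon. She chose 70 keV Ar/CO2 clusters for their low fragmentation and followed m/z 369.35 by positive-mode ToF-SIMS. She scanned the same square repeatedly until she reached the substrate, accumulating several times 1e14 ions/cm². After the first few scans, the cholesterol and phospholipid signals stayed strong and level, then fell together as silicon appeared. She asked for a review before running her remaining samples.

Her beam is a sound choice, and she should continue with it.

Choosing by gentleness can go wrong in a single, low-dose pass over dried brain. Little damage builds up in that experiment, so the number of ions produced by each impact matters most. There, 40 keV C60 gives more m/z 369 than Ar/CO2 despite its fragmentation, and water clusters are the safest start for grey matter.

She, however, scanned one square all the way down to the substrate. In a depth profile, each scan samples material exposed by earlier impacts, so limiting accumulated damage is a good reason to use gas clusters. C60's single-pass advantage cannot be assumed at her dose. She also has ample signal throughout the coating, so there is no faint region to recover.

The remaining work follows the ordinary routine.

1. Keep the beam energy, cluster size and raster area fixed, and record the current so that doses can be compared between samples.
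2. Profile a few fresh squares on each coating, continuing until the silicon signal levels off.
3. Extract counts from the centre of each crater, since its walls mix material from different depths.
4. Plot the cholesterol, phospholipid and silicon signals against accumulated dose.
5. Treat the opening scans and the substrate boundary separately, because ion yields can change there even when composition does not.
6. Examine the cholesterol-to-phospholipid signal ratio across the plateau. A steady ratio supports an even distribution through the interior, within the depth resolution of the measurement.
7. If a depth axis is wanted, measure the coating thickness independently and state the assumption of a constant erosion rate.

Her first profile supports an even distribution through the interior of that square. She can run the other coatings with the same settings.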